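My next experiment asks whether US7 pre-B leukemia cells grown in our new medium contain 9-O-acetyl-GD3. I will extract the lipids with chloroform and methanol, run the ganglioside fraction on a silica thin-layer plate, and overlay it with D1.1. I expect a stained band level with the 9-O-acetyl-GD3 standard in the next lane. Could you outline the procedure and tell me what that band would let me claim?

That band would let you say the cells contain 9-O-acetyl-GD3. D1.1 does detect proteins on Western blots of US7 lysates, so its binding to a lysate or an intact cell cannot identify the ganglioside alone. You, however, are probing extracted and separated lipids. Those steps exclude proteins, and the standard shows where the ganglioside runs, so you can follow the usual overlay procedure.

1. Wash and count the cells, then extract the pellet with chloroform and methanol. Spin down the insoluble material and keep the clear extract.

2. Recover and desalt the ganglioside fraction. Leave out any alkaline treatment that your protocol uses to destroy phospholipids. This is the most important precaution, since alkali removes O-acetyl groups and would turn your target into ordinary GD3.

3. Dry the fraction gently and redissolve it in a small volume. Apply it beside the standard and an extraction blank. Load a duplicate set of lanes for an isotype control.

4. Develop the plate in a neutral ganglioside solvent made from chloroform, methanol and aqueous calcium chloride. Avoid systems containing ammonia.

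5. Dry the plate, protect the silica with a thin coat of polyisobutylmethacrylate, and block with albumin in phosphate-buffered saline.

6. Incubate one set of lanes with D1.1 and the other with the isotype control. Wash, apply a matching enzyme-linked secondary antibody, wash again, and add substrate.

7. Check that the standard stains and that the blank and isotype lanes are clear at that position. Then compare the migration of the sample band with that of the standard.

Your question needs no protein work. Run the plate as planned, and report a band that matches the standard as 9-O-acetyl-GD3 in cells grown in the new medium.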